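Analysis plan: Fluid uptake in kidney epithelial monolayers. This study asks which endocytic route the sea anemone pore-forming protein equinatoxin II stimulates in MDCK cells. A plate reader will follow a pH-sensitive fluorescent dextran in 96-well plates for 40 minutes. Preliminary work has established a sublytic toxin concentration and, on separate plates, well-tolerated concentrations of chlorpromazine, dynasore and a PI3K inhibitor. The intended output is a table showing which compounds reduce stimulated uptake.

**Rationale.** No negative result will be interpreted until membrane integrity has been measured under the combined treatment. An inhibitor can make a normally tolerated toxin dose damaging, and whole-well fluorescence cannot distinguish injury-related signal from the uptake of interest. An effective compound could thus appear ineffective. Evidence for this interaction is sparse and comes from another toxin and cell type, so we will test for it directly.

**Layout.** Each plate will carry a twofold toxin series from the preliminary concentration down to one sixteenth of it. Every level will have vehicle, inhibitor, toxin and combination wells.

**Damage.** Matched wells for all groups will be imaged within the 40-minute window. Permeabilization is defined as propidium iodide-positive cells divided by total cells.

**Eligibility.** A dose enters the analysis for a given compound only if the toxin measurably stimulates uptake, permeabilization remains below about 5%, and the compound adds no damage. Where sensitization occurs, we will move to lower toxin doses and compare at matched cytotoxicity. Compounds with no eligible dose will be replaced.

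**Calculation.** From fluorescence F, we will compute R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin. Toxin wells will be referenced to vehicle, and combination wells to inhibitor alone. Areas under R(t) will be compared within each experiment.

**Confirmation.** Each compound must show activity against a known target process, such as transferrin uptake for chlorpromazine. Conclusions will be checked with unrelated perturbations, including potassium depletion, under the same eligibility rules.

**Reporting.** The table will list permeabilization beside every uptake value. Where inhibition is lost only as damage rises, those doses will be marked uninformative about the route. Negative results without added damage will stand, and independence will be proposed only if several validated perturbations fail across doses in intact monolayers. Conclusions will cover dextran alone, since the toxin itself may enter differently.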